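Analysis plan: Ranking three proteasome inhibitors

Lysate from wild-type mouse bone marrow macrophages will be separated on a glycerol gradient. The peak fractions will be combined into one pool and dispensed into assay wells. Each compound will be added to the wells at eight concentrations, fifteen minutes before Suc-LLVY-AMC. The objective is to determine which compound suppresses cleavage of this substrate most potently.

Cleavage becomes unreliable when used to infer whether cells have lost PA28 or LMP7. That question requires blots for both and, because laboratories report mixed effects, a local check with knockouts. Here, every well receives the same proteasome pool, so protein content is identical and activity is itself the endpoint.

We will therefore use the standard analysis. Blank-subtracted rates will be divided by the vehicle rate, fitted against log concentration with a four-parameter logistic curve, and ranked by IC50 with confidence intervals. We will confirm that fluorescence increases linearly. Composition blots are unnecessary.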